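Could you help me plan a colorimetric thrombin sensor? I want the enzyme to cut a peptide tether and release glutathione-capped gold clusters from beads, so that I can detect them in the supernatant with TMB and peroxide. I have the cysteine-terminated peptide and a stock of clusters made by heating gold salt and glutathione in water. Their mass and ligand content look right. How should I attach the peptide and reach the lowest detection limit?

Remake the clusters before spending any peptide. Your signal depends on how fast each released cluster oxidizes TMB. Yours grew at the mixture's natural pH of about 2, whereas growth at pH 10 gives around 30 times the activity with similar mass and ligand content.

1. Add 2.00 mL fresh 20 mM HAuCl₄ to 14.72 mL water, followed quickly by 3.00 mL of 20 mM reduced glutathione.
2. Bring the unheated mixture to about pH 10 with 280 µL of 1 M NaOH, adjusting as necessary.
3. Hold it at 70 °C and 500 rpm for 24 hours.
4. Add peptide to the crude product at about 0.5 mM, and heat for 12 more hours.
5. Purify into phosphate-buffered saline using 10 kDa filters, then load your beads.
6. After cleavage, develop the supernatant near pH 3 with TMB and 1 M peroxide. Estimate the detection limit from thrombin dilutions and enzyme-free blanks.

Plan on a severalfold signal gain in the finished sensor. That estimate has little evidence behind it and may depend on the attachment route, so build a control sensor without NaOH.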